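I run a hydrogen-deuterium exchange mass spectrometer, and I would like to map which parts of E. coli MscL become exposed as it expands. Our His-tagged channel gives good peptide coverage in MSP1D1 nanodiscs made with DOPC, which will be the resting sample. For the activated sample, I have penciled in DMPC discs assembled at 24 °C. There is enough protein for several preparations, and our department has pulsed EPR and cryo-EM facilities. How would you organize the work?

Make the second sample with DSPC, and assemble it cool. Your present design would probably compare two closed channels. Short lipids favor flattened MscL in liposomes, but in discs it stays closed in DMPC and expands in DSPC. The scaffold may enclose too few DSPC molecules, putting them under tension, although that explanation is unproven.

1. Dissolve DSPC and DOPC separately in buffer with 20 mM cholate and 0.05% DDM.
2. Combine channel, untagged MSP1D1 and lipid at about 1:1:80 by moles, confirming that there is room for several lipid rings. Keep your scaffold, as larger ones may assemble less reliably.
3. Leave the mixtures for 40 minutes at room temperature, add adsorbent beads overnight at 4 °C, and capture loaded discs on nickel resin. Resist heating toward DSPC's 55 °C melting point or adding lipid to raise the yield. Neither has been tested, and either might relax the channel.
4. Before booking exchange runs, make parallel discs with a functionally tolerated spin label on a moving helix and record DEER. Expect two distances per state, and reduce pump efficiency to limit multispin artifacts.
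5. Normalize the measured distribution P and simulated closed distribution Q to unit sum. Compute overlap as Σ√(PQ) and earth mover's distance as Σ|F_P − F_Q|Δr, using cumulative distributions F and bin width Δr. Proceed when repeat DSPC preparations give less overlap and more distance than DOPC.
6. Run exchange with identical buffer, temperature and timing for both lipids. Look for increased uptake around the pore entrance.
7. If you want a structure too, collect plenty of movies and classify without symmetry first, seeking flatter particles with wider pores. Expect to resolve helices only.

Label the sample expanded or possibly subconducting, because its pore will probably be far narrower than the fully open one.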